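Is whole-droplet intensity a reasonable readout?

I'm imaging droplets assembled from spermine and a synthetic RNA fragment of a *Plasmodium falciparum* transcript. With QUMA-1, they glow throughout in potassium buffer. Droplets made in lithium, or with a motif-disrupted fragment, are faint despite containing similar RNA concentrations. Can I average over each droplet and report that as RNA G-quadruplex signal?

Yes, you can. Averaging over a whole object overstates RNA signal when that object is a fixed malaria parasite, because much of its QUMA-1 fluorescence seems to come from DNA in the nucleus. The only nucleic acid in your droplets is synthetic RNA, so that concern does not arise. Outline the droplets, subtract background and compare mean intensities at identical microscope settings across independent preparations. Your lithium and disrupted-motif controls already support the interpretation that this fragment forms quadruplexes under your conditions.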